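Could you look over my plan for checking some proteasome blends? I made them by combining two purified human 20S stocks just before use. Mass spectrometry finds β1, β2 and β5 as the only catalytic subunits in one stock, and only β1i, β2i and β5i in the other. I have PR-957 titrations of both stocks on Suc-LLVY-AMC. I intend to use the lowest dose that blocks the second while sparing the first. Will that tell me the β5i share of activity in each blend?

Yes, go ahead with that dose. Calibrating on immunoproteasome can mislead when a sample contains the β1–β2–β5i intermediate, as liver, kidney or small bowel may. That subtype needs more PR-957, so some of its activity survives and gets counted as β5. Your mass spectrometry shows that neither stock contains it, and assembled 20S particles do not trade catalytic subunits when you mix them. Your two stocks therefore represent everything in the blends, and you need no further reference or higher dose.

Run each blend alongside both stocks, with and without inhibitor, using the enzyme concentration and pre-incubation from your titrations. Take rates from the linear part of each trace and calculate I = 1 − treated rate/vehicle rate. The β5i share is then

f = (I_blend − I_standard)/(I_immunoproteasome − I_standard).

With complete blockade of one stock and no effect on the other, this is simply the fraction of activity lost. You can assign the remainder to standard proteasome. Report the values as activity shares, since the stocks may cleave the peptide at different rates per particle.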